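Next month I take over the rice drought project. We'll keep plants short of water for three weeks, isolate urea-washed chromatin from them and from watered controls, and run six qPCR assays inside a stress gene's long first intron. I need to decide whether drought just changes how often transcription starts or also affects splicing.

Chromatin alone can make faster splicing look like an initiation-only change, so as a precaution I'll tile matched total RNA too.

First I'll calibrate watered total RNA against genomic DNA. A 5'-to-3' drop means lariat degradation (kd) outpaces elongation (v). With both unchanged, a 3'-rising drought/watered total RNA ratio then means slower splicing. Without that drop, I'll allow for cancelling gradients.

Then I'll fit both fractions for initiation F and splicing ks using S(x) = F[(L − x)/v + 1/ks + fx/kd], at position x in length L, setting the lariat fraction f to 1 for total RNA and fitting it for chromatin.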